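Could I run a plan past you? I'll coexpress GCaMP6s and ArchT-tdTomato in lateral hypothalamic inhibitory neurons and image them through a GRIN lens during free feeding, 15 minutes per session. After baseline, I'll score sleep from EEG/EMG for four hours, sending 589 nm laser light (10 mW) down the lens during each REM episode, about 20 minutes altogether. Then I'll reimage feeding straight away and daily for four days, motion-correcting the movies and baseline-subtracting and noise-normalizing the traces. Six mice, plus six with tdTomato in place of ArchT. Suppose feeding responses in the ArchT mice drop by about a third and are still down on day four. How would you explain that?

Working backwards from a false result, I'd first suspect that the laser bleached GCaMP6s, since dimmer cells give smaller noise-normalized responses. But GCaMP6s absorbs almost nothing at 589 nm, so losing a third of the signal that way is implausible. Your tdTomato mice also receive the same laser and daily blue light, so bleaching or heating should show up there too.

What those mice can't reveal is an effect of driving ArchT itself, such as altered pH or cell injury. Proton pumping can dim or brighten the indicator by shifting pH, but that should recover within minutes. Injury would have to impair many cells for four days, which is unlikely after 20 minutes of illumination split into short episodes. Stable resting fluorescence, cell counts and activity outside feeding would argue against it.

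Provided the tdTomato mice hold steady, I'd read the drop as real: silencing these neurons during REM lastingly weakened their feeding responses, plausibly by disrupting plasticity that maintains them. Check your recordings for changes in sleep and feeding bouts, since either could mediate the effect. To claim that REM specifically matters, you would need matched silencing in another state.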